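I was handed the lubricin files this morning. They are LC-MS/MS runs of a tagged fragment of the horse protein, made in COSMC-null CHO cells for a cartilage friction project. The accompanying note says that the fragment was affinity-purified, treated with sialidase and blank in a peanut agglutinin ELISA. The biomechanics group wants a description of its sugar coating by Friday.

A COSMC-null line can keep making traces of core 1, visible by MS despite a blank lectin ELISA. Only the chaperone gene is gone, so searching just Tn could give me false uniformity. I'll make Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) variable on every Ser/Thr, with mixed peptides allowed. Other people's results disagree, so I need to look for myself: precursors up by 162.0528 Da, backed by m/z 366.140. If the friction work cannot tolerate core 1, I'll recommend deleting the synthase, C1GALT1, and retesting.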